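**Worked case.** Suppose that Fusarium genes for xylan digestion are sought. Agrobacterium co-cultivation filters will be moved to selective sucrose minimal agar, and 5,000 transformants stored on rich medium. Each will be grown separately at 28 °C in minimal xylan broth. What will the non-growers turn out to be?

Nutritional competence is here inferred from a mixed culture. An unnoticed internal source makes any external supply look dispensable. By analogy, an engineered protein can behave as crosslinked without crosslinker, probably by forming its own disulfide bridge.

Bacteria and untransformed hyphae possibly provide nutrients on the filters. Mutants relying on them would later fail on any sugar, exaggerating the number of xylan genes.

Expect a possible mixture, because minimal selection can admit auxotrophs and growth screens concentrate them. Obtain bacteria-free, single-spore cultures on rich medium. Spot equal numbers of washed spores apart on rich, sucrose minimal and xylan agars, without antibiotics, and compare with the parent after a week. Failure on xylan alone suggests a utilisation defect. Failure on both minimal media calls for rescue tests with amino acids, vitamins and nucleobases.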